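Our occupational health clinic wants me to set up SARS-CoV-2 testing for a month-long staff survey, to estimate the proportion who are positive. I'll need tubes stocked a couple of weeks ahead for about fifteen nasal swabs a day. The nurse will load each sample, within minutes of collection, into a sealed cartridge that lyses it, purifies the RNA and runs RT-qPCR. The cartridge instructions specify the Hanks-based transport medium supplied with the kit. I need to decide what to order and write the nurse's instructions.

Most people would simply order the kit's own tubes, and I think that's right here.

When would I choose differently? If I were building a workflow in which samples waited for days or went unpurified into the reaction, I'd consider tubes prefilled with 0.4 mg/mL proteinase K in water, heated under containment before opening. Dilute proteinase K lasts over two weeks in water at room temperature, and SARS-CoV-2 RNA in spiked nasal fluid keeps in proteinase K water for three days. Hanks-based medium also inhibits direct BEARmix reactions above roughly 1 μL.

But these swabs reach a cartridge that lyses and purifies them within minutes. There is no storage period to cover, whatever it is that keeps RNA intact during storage. The purification washes away the medium before amplification, and the cartridge is designed for that very liquid. Nor is there a separate digestion step for prefilling to simplify.

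I'll order the cartridges with their supplied transport tubes and have the nurse collect and load each swab according to the package instructions.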